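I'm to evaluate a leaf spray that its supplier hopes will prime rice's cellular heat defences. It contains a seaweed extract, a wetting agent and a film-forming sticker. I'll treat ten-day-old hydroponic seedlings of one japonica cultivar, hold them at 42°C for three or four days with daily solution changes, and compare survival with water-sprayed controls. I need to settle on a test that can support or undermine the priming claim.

The treatment alters a surface through which water escapes, and the test keeps that surface in hot air for days. Where losses can run ahead of replacement, anything that slows them may prolong life without making a single cell tougher. Having water on tap doesn't help once uptake is at its limit.

The sticker could act as such a barrier, or the extract could close stomata. In ordinary chamber air, sprayed plants might then survive by staying moist, and I'd endorse priming for what is really an antitranspirant.

I can't dismiss this because the roots are submerged. Rice seedlings in prolonged severe heat fare better in saturated air, even with less evaporative cooling, probably because shoot dehydration is a major killer. Humidity therefore sets how much my test rewards water retention.

I'll run sprayed plants, water controls and a formulation without extract at both 65% and near-saturated humidity. After piloting the duration, I'll use about 50 seedlings per group in three independent experiments, with ten days for recovery. I'll measure stomatal conductance and follow relative water content for at least 36 hours. A benefit that fades near saturation would implicate water saving. If an extract-dependent benefit remains, I'll look for faster heat shock protein induction in the first half hour.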